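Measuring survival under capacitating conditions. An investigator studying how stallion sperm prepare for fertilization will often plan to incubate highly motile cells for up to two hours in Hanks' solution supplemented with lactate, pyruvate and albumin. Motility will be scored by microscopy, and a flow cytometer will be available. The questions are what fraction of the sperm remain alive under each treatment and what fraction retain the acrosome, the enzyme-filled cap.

Motility provides a built-in test of any viability assay, since the living cells must include all the moving ones. Propidium iodide staining of unfixed sperm fails that test under these conditions, falling short of total motility by roughly 20–30 percentage points. Live sperm are thought to cluster preferentially and so be discarded when single cells are selected.

The work therefore starts with paired motility and live-stained viability readings on a highly motile control, along with a microscopic search for clusters. Live staining can stay if there is no deficit and clusters are rare. Abundant clusters without a deficit call for comparing methods. A clear deficit calls for staining, fixing and dispersing, which narrows it to no more than a few points.

To stain, reconstitute a vial of LIVE/DEAD fixable red in 50 µL of DMSO. Mix 1 µL with one million sperm in 1 mL of Dulbecco's phosphate-buffered saline (DPBS) containing calcium and magnesium, and allow 30 minutes at room temperature away from light. Fix in 2% paraformaldehyde and wash centrifugally in DPBS without those ions but with 2 mg/mL bovine serum albumin. The cells now keep for 48 hours at 4 °C in the dark. Leaving them unwashed for a day overstates acrosome loss.

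To disperse, hold the cells in 200 µL of 1% Triton X for 10 minutes, wash, and transfer to 133 µL of Accumax dissociation solution. Apply 10 µL of the acrosomal lectin FITC-PSA for 10 minutes, at a strength found by titration (nominally 37.5 µg/mL final). Dilute with a further 200 µL of Accumax for acquisition.

Sperm with little viability dye were intact when stained. Controls with and without the calcium ionophore A23187 locate the population that has lost its acrosome. Finally, set viability beside motility once more. Investigate staining, instrument settings and motility scoring if they still disagree, and otherwise use this preparation throughout the experiment.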